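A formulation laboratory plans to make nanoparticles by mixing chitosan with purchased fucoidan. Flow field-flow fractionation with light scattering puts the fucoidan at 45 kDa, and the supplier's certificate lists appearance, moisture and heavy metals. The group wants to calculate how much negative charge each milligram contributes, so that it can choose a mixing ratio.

Nothing measured here identifies fucose or sulfate. Scattering is proportional to concentration times molar mass times the squared refractive index increment. None of these terms specifies a substance, so powder without fucoidan can return a credible size.

Identity must come from composition. Combustion analysis gives mass percentages, so 100 g contains %S/32 moles of sulfur and %C/12 moles of carbon. Assuming six carbons per residue, that is %C/72 moles of sugar. If all sulfur is bound sulfate, division gives:

Sulfates per sugar = (%S/32)/(%C/72) = 2.25 × (%S/%C).

A value near zero excludes fucoidan as the main ingredient. Corroborate sulfate by its infrared band at 1210–1260 cm⁻¹, since bands at 1000–1100 cm⁻¹ also arise from mannitol.

The ratio cannot say which sugar is present. Therefore, hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours and quantify fucose chromatographically per gram of powder. If fucose is a major component and the tests agree, use %S/3.2 micromoles of sulfate charge per milligram. Replace any lot lacking fucose or sulfate.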